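Three untreated seedlings, all killed by frost, would still be compatible with a true survival rate of about 60%. A later trial that takes such a frost as invariably fatal sets background survival to zero, and so counts naturally hardy plants as successes for its treatment.

A simulator does something comparable by fixing a fit's noise at the sampling error alone. Discrepancies caused by the model must then be explained as signal, and the free energy curve becomes too rough. In both, an uncertain input is made rigid, and the output bends to suit it.

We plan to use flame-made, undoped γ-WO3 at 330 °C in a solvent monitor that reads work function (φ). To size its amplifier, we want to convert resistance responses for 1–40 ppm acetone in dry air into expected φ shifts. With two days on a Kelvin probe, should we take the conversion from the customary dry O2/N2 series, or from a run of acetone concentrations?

The first option makes a borrowed slope rigid.

- **The input:** zero survival and sampling-only noise correspond to assuming that oxygen gives a pure band-bending line.
- **The omission:** hardy plants and model error correspond to oxygen's other surface effects.
- **The casualty:** protection and smoothness correspond to the predicted signal, which could be too high or too low, leaving the amplifier wrongly sized.

Choose acetone. On this oxide, resistance and φ can be non-monotonically related under oxygen, possibly owing to molecular adsorption, even when acetone at constant oxygen gives a log-linear relation.

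Record both signals in dry air from sub-ppm acetone to 40 ppm. Confirm linearity, fit ln(R/R_air) = Δφ/(mkT), and convert at 120m meV per resistance decade. That slope may include a proportional dipole contribution, but the monitor will sense that too, so use it to size the amplifier.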